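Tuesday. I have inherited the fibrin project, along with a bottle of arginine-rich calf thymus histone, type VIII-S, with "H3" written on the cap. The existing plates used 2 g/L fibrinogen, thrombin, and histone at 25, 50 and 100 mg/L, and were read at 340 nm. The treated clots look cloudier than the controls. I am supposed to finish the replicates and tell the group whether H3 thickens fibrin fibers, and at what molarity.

Before converting anything, I need to question that cap. "Arginine-rich" describes H4 as well as H3, and the core histones purify together. I should expect this bottle to hold mainly H4 and H2 variants, with H3 a minor part. I cannot even safely write "H3-enriched."

The easy calculation would make the top dose 6.5 µM H3. If H3 were only a tenth of the mass, the true figure would be 0.65 µM, and the other nine tenths might explain the cloudiness.

My first job is therefore to order recombinant H3 and run it against matched buffer controls. That is the experiment that answers the group's question.

Second, I will relabel the existing plates as mixed core histones, keep the doses in mg/L, and record the lot. They remain useful for describing the histones collectively.

Third, I will send an aliquot for tryptic LC-MS/MS, asking the facility to pool variants into families and count each shared peptide only once. I will not blame the digest if little H3 turns up. Equally, my expectation traces back to just one laboratory, and variation between lots is unknown, so I will go with what this bottle proves to contain.

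Fourth, I will run a quantitative immunoblot with purified standards, since the short tryptic peptides of H3 can make it look scarcer than it is.

Fifth, with mass fractions in hand, I can calculate each histone's µM as its fraction times total mg/L over its mass in kDa. Those masses are 15.3 for H3, 11.3 for H4 and roughly 14 for H2A or H2B.

Last, I will book electron microscopy for treated and untreated clots, because cloudier need not mean thicker. Neither readout can identify the powder. Type VIII-S can thicken or thin fibers, its effect on turbidity varies, and the reason has not been tested.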